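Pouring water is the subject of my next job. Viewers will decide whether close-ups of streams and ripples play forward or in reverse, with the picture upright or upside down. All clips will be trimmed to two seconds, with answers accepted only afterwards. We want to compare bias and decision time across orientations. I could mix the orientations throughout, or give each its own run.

Unequal viewing time would be the standard objection, but everyone must watch the full two seconds.

I'm more struck that viewers must detect one violation of the everyday while a louder one flicks on and off. The louder one probably colours the verdict, and each flick may take a moment to absorb. Water hanging from the top of the screen could prompt "reverse" whichever way it plays, and delay the answer. I might then mistake a product of mixing for an intuition about gravity.

For water this is only a suspicion. For talking faces, interleaved orientations can open gaps in criterion and speed that blocking appears to close, without erasing the sensitivity gap. So I'll use separate runs, reverse their order for half the viewers, and shuffle equal numbers of both playback directions inside each. To settle whether mixing matters here, I'd randomly assign some viewers an equally long mixed version and test whether their orientation effects are larger.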